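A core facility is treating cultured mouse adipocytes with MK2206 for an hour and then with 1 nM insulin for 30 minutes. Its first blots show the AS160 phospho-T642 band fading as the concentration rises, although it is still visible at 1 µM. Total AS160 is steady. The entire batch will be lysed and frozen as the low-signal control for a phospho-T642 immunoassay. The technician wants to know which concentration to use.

Start with how the signal arises. Within the blot's linear range, the phospho-band intensity is P = aNf + b, where N is the amount of AS160 loaded, f is the fraction phosphorylated at T642, a is a detection constant and b is background. The total-protein band is T = cN + d, with its own constant and background.

Subtracting backgrounds and dividing gives R = (P − b) / (T − d) = (a/c)f. Loading cancels. Dividing R by its value for insulin with vehicle on the same blot cancels the constants too, leaving relative phosphorylation.

Trouble arises when someone takes a further step and treats this as relative Glut4 translocation. MK2206 can eliminate that response with considerable phosphorylation remaining. A dose meant to block translocation must therefore come from surface Glut4 measurements, backed by rescue with resistant Akt2-W80A.

Here, the cells will become a control lysate for a phospho-T642 assay. Phosphorylation is itself the quantity wanted, so ordinary titration by blot is right.

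1. Serum-starve the cells for two hours.
2. Apply vehicle or half-log doses from 0.01 to 10 µM for 60 minutes, then 1 nM insulin for 30 minutes. Include an unstimulated sample.
3. Lyse on ice with phosphatase and protease inhibitors.
4. Blot for phospho-T642 and total AS160 at unsaturated exposures, and calculate R(insulin with drug) / R(insulin with vehicle).
5. Repeat with independent cultures, and select the lowest dose that reliably gives a signal as low as the control requires, with total AS160 preserved. If the signal plateaus too high, prepare a phosphatase-treated lysate without phosphatase inhibitors instead.
6. Prepare the batch and freeze single-use aliquots.

The degree of suppression varies between labs, so run a pilot aliquot in the immunoassay before scaling up.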